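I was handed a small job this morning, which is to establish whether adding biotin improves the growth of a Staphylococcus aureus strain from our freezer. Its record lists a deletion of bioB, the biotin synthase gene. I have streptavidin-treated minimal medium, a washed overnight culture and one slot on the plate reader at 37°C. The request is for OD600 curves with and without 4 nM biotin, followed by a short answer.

Cells that make their own biotin can grow equally fast with or without a supply at their optimum. For wild-type S. aureus I would therefore choose 30°C and check the effect, since findings differ among labs. This strain lacks biotin synthase, however, so it needs the vitamin at 37°C too. I will keep the booking, dilute to OD600 0.0001 and compare the two conditions as requested. I expect growth only with biotin, and will calculate doubling time as ln2 over the exponential slope of ln(blank-corrected OD). The unsupplemented wells will check my medium.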